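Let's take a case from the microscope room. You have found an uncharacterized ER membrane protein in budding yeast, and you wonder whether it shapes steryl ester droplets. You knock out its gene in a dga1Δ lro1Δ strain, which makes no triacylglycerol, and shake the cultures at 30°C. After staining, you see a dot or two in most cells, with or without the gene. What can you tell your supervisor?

Very little, so far. At 30°C this strain has barely enough droplets for anything to go visibly wrong. You could remove seipin itself, a central player in droplet assembly, and hardly notice.

So turn the shaker up to 37°C. Warm cells store more steryl ester and make more droplets, and now a seipin mutant shows an obvious mixture of tiny and supersized ones.

Start at OD600 0.1 in inositol-free synthetic medium with 2% glucose, and give them 24 hours at 200 rpm. One day is enough. Run the parent, your knockout and a matched sei1Δ strain in biological triplicate, with a second set at 30°C. Make sure they all reach stationary phase alive.

Then stain with 1 µg/mL BODIPY 493/503, take confocal stacks, and compare counts and entire size distributions, because the two extremes can cancel in an average.

Believe "no effect" only if warming gave the parent more droplets and made sei1Δ plainly abnormal. And word it cautiously, since we know this works for seipin complex mutants, and your protein may be different.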